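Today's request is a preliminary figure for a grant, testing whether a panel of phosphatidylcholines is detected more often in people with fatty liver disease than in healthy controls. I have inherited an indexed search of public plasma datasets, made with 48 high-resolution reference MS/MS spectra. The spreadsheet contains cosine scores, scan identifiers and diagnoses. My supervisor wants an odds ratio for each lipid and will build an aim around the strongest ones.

Each odds ratio depends on which samples I call positive, and this spreadsheet cannot tell me that yet. Its scores describe simplified spectra. These lipids share a dominant headgroup fragment, so the bulk of the hits might vanish once the remaining peaks are considered. A handful of attractive mirror plots would not settle it.

So my first job is to pull all the original scans, park the irretrievable ones, and score each against its full reference. I'll allow each peak one partner within 0.02 Da and use the same intensity scaling throughout. The cosine is the sum of paired intensity products divided by √(Σa² × Σb²), with every peak included in those squared sums. A positive needs more than 0.7 and, provisionally, three matching ions. Sparse and marginal cases I'll read myself.

I don't know how much will survive, so I'll track that per lipid. Then I can calculate odds ratios, see how far rescoring moved them, and check whether diagnosis tracks instrument type. The legend should say "putative detections" until we have run standards.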